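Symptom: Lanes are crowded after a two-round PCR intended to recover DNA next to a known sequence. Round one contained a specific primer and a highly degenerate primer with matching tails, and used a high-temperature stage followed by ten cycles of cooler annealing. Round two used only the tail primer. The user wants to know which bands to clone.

Most people first add a nested reaction, assuming that a single tail primer cannot be selective in a large genome. That costs another round and leaves the likely source untouched, which is too many cool cycles.

A true junction needs the degenerate primer to work once, on a strand already made by the specific primer. Unrelated DNA needs it to work twice. Because such priming appears inefficient, junctions are strongly favored at first, but each added permissive cycle lets background build.

Repeat round one with about 20 cycles annealing at 72°C and only one to three at 55–65°C. Treat five as the ceiling. Dilute 20- to 30-fold and reamplify for 23–29 cycles. Alongside, process reactions that received just one of the two first-round primers.

When only the pair gives discrete bands, treat them as junctions and clone them. Faint control smears are normal. Bands from the specific primer alone suggest inverted copies or mispriming. Nest only if background persists. Validation across templates is thin, so confirm that clones contain known sequence beyond the primer.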